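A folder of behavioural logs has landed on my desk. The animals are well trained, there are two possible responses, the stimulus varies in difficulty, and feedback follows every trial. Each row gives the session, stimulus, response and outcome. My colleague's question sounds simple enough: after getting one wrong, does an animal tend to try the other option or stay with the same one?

Where do a good performer's errors come from? Many may come from stretches of ignoring the stimulus and sticking to one side. Averaging those in could give me "stay" when the working animal's answer is "switch". So my main analysis needs trial-by-trial states.

I'll fit a hidden Markov model of logistic choice, with stimulus and bias inputs, several starts, and one to four states judged on unseen sessions. Trials exceeding 0.8 probability of an accurate, stimulus-driven state count as engaged.

Then I'll run a logistic regression per animal on stimulus, session bias and the previous seven signed choices, entered separately for wins and errors and indexed before splitting. Negative error weights mean switching. The engaged fit leads, with pooled and disengaged fits beside it.

If error weights remain positive and nearly constant far back, or staying gets likelier with each successive miss, I should suspect leftover disengagement.

I can't presume switching, since the evidence is slim and my filtering might create it. Running history-free, state-switching simulations through the same steps will show how much it creates.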